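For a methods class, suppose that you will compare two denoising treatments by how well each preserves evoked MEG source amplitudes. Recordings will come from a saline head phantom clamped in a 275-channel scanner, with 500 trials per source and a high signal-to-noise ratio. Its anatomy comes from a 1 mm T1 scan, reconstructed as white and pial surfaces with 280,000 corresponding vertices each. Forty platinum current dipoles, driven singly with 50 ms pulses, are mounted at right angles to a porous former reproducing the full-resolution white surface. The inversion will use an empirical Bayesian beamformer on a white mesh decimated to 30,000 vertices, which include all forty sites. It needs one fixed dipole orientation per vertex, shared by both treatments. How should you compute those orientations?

What should the orientations match? They should match the currents that actually generate the field. Here those are set by construction, since each dipole is perpendicular to the full-resolution white surface.

Would normals of the decimated mesh do? It contains all forty sites, but retaining a position does not retain its orientation. Larger triangles cut across folds and tilt the normals. Would the strong signal forgive that? It may do the opposite, because an adaptive beamformer can become more sensitive to lead-field mismatch as noise falls. The better denoiser could then appear to lose more amplitude. The empirical Bayesian form may soften this effect, but sharing wrong orientations between treatments would not guarantee that it cancels.

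What about vectors linking corresponding white and pial vertices? In a living brain, they are a reasonable approximation to cortical columns. This phantom has no columns, and the pial surface played no part in mounting its dipoles. Wherever a link vector departs from the white normal, it departs from the source.

Might the fine mesh's normals be too noisy, so that smoothing would help? The former reproduces that very surface, so any segmentation irregularities are built into the physical object. Smoothing would move the model away from it. Estimating orientations from the recordings is also unnecessary, and could favor whichever treatment supplied the data.

So how would I compute them? I would calculate vertex normals on the original 280,000-vertex white surface by averaging the adjoining face normals and scaling to unit length. Each of the 30,000 retained vertices would then inherit its own original normal, unchanged for both treatments. I am highly confident that this is the right choice, and expect it to match the dipoles to within mounting and coregistration error.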